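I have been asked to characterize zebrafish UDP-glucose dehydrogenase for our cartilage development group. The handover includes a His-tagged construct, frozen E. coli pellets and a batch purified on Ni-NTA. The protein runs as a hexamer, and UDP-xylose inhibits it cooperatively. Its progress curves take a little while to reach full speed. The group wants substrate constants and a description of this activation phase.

The telling detail is a slow start in a UDP-xylose-regulated enzyme grown in E. coli. The human protein behaves that way because it carries the host's UDP-4-keto-xylose, which resists dialysis and gel filtration and inflates apparent Km values. Simply fitting these curves could mean describing a contaminant. Evidence for other species is preliminary, so I will check occupancy first.

I will scan concentrated, imidazole-free protein, boil it for a minute, cool it, spin it and scan the supernatant. At 1 cm, supernatant A262/9,820 gives molar nucleotide. For subunits, I will divide the drop in A280 by the zebrafish protein's own extinction coefficient.

If nucleotide is present, I will test whether an aliquot retains activity after exposure to pH 9.2. If it does, I will wash a fresh column-bound batch with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak passes. The wash is established on cobalt, so I will check my nickel fractions for lost protein. After elution and dialysis, I want near-zero occupancy before measuring constants or calling any remaining lag intrinsic.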